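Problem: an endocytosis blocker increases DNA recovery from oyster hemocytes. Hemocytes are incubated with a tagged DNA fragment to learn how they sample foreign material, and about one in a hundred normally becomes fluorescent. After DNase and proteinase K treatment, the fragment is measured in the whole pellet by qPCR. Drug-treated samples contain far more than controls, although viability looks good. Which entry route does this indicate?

The usual reading is compensatory endocytosis, but membrane damage is the likelier cause. The drug can block only the rare cells that take up DNA, while any cell can leak, and surface digestion does not reliably remove that signal. At equal DNA per cell, leakage in 1% of hemocytes hides complete inhibition. Treat the route as untested. Repeat with an impermeant dye during DNA exposure, lowering the dose or changing drugs until newly leaky cells are far rarer than those normally taking up DNA. This dye check is unvalidated, so also inspect the cells microscopically.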